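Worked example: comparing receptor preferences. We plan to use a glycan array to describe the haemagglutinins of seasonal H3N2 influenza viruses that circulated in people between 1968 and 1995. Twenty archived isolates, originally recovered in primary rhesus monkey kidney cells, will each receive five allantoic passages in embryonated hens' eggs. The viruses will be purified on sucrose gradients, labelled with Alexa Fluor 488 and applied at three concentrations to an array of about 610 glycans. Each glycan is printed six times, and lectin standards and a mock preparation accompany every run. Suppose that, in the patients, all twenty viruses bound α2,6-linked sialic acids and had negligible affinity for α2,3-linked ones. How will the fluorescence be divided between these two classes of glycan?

A glycan array reports the binding of the virus applied to it, and that virus has been selected by the cells in which it last grew. Influenza populations contain many variants, and a single substitution near the haemagglutinin receptor site can alter linkage preference. The cells lining the allantoic cavity display predominantly α2,3-linked sialic acids. A human virus with negligible affinity for these grows poorly there, so any variant able to use them has a large advantage.

Could the earlier growth in kidney cells also have changed the viruses? Mammalian cultures can select variants, but primary monkey kidney cells offer α2,6 receptors and put comparatively little pressure on linkage preference. The eggs are the much stronger influence. Each of the five passages involves several rounds of replication, which gives an advantaged variant ample opportunity to take over.

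We should therefore expect substantial fluorescence on α2,3 glycans for many, probably most, of the isolates, even though none bound them appreciably in the patients. Some will retain α2,6 binding and give mixed profiles, others may favour α2,3, and a few may change little or grow poorly. The exact division cannot be predicted, because different isolates adapt in different ways. Apparent trends between 1968 and 1995 could likewise reflect how each strain responds to eggs.

The controls will not reveal the cause. Replicate spots, lectins, the mock preparation and the concentration series can confirm that the α2,3 binding is real, but they cannot show when it arose.

To describe the viruses as they circulated, expand the earliest stocks for as few passages as possible in cells rich in α2,6 receptors, such as MDCK-SIAT1. Then sequence the haemagglutinin of each final preparation and compare it with the archived stock or, where available, the clinical specimen. Viruses that remain unchanged should place nearly all their signal on α2,6 glycans.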